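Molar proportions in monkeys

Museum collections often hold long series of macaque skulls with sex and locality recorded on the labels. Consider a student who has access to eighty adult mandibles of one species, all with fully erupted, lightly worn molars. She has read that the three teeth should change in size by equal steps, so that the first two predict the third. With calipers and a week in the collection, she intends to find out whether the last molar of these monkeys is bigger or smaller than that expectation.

She should plan on obtaining two answers, one for crown length and one for crown area. Recording lengths alone is quicker, but an elongated, tapering tooth can exceed its predicted length while falling short of its predicted area, particularly behind a broad second molar. Area alone is no safer. It is the original variable of the inhibitory cascade model, whereas length may be less genetically linked to body size, and neither has proved the better choice. The evidence for such reversals comes from a single rodent species, so whether macaques show one must be checked.

Begin with replicate measurements of each tooth's maximum mesiodistal length and buccolingual width, taking their product as area. Traced outlines are a useful supplement for irregular crowns, although their ability to reconcile the measures is untested.

Next, compare males with females and one locality with another before combining them. Where third molars are consistently present, a coefficient of variation over about 15% in a tooth ratio suggests a mixed sample.

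Prepare a length table and an area table containing the same mandibles. In each, find D = (M3 − 2M2 + M1)/M1 for every animal, with a 95% bootstrap interval for the mean. Positive values denote a third molar above prediction. Then fit M3/M1 on M2/M1 by reduced major axis, and compare the slope with 2 and the intercept with −1.

To learn whether individuals vary along that line, test three further predictions in each table, allowing for measurement error:

Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

These require at least 40–50 complete rows. Rows assembled from loose teeth usually inflate variance.

The report should give the direction for length and the direction for area. An unqualified "larger" or "smaller" is justified only when both intervals lie on the same side of zero. Failing that, examine width ratios before offering any developmental explanation.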